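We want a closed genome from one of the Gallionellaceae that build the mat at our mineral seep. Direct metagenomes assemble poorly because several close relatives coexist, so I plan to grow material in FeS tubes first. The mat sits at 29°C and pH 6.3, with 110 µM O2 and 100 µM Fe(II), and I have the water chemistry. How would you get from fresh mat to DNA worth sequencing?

Iron oxidizers in liquid sink with their oxides, and on a flat FeS plug they land where oxygen is almost absent. Semisolid medium holds them up, but well below your seep's oxygen and iron levels. Either could leave you sequencing mostly other bacteria, so build an FeS-free landing shelf.

Match your medium to the seep's major ions, pH and alkalinity, adding ammonium, phosphate, vitamins and trace metals. Set 1–2 mL containing 0.5% agarose in a 10 mL tube. Autoclave 1:1 FeS suspension and medium with 1.3% agarose, then set 0.5–0.8 mL on one side at 45°, leaving some base exposed. Add 4 mL of liquid medium under air. In blanks, measure shelf O2 and Fe(II), adjusting plug size or liquid depth toward seep values.

Inoculate 100 µL of 10^-4 to 10^-6 dilutions and incubate for 14 days in darkness at 29°C. Screen shelf deposits by qPCR, purify through three or four dilution series to 10^-7, and verify purity before extraction. This approach has been tried at few sites and can miss the dominant lineage, so check your isolate against the metagenomes.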